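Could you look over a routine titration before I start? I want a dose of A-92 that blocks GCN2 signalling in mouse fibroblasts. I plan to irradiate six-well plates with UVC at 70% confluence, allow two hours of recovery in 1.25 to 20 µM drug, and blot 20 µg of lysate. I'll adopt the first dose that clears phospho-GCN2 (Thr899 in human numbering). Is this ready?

Not quite. You are judging an enzyme by an output that may need very little of its activity. Such outputs sit near their ceiling, so large differences underneath barely show. In purified reactions that tag β-catenin for destruction, for example, fully active kinases drive so much tagging that good and poor versions of the helper protein APC look alike.

Your band reports GCN2 phosphorylating itself. A trace of activity may maintain it while failing to keep the substrate, eIF2α, phosphorylated, although that explanation is untested. You could therefore pass over an effective dose. In human U2OS cells, about 5 µM A-92 can block eIF2α phosphorylation with the GCN2 band largely intact, while 20 µM can itself raise phospho-eIF2α. Labs differ on this, so in fibroblasts it is a suspicion to check.

Keep your dilution series, but run vehicle and every dose both with and without UVC. Probe phospho-eIF2α (Ser51) and divide by total eIF2α. Adopt the lowest dose that prevents the UV-induced rise without lifting the ratio in unirradiated cells, however strong phospho-GCN2 remains.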